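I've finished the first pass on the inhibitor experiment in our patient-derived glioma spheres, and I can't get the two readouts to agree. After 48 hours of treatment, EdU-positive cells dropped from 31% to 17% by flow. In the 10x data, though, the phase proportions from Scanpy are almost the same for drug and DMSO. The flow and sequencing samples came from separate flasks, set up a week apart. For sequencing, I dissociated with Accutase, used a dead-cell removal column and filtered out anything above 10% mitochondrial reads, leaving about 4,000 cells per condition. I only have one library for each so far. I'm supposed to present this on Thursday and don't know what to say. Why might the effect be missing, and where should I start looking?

My best bet is that phase scoring misses the effect: cells can stop making DNA while retaining S-phase transcripts. I'd check these in order:

1. Score both libraries together, since separate scoring can erase shifts. Compare MKI67, RRM2 and CDKN1A directly.
2. If you included a DNA stain, look for EdU-negative cells between 2N and 4N, suggesting stalled replication.
3. Compare cell losses by condition and try a 20% mitochondrial cutoff. The filter or column may have removed responders.
4. Check drug-response genes, since the sequenced flask may have responded less.

On Thursday, say that EdU fell, while phase calls from separate, unreplicated cultures are inconclusive. Propose three replicates, splitting each flask between EdU/DNA flow and RNA, using qPCR if more libraries are unaffordable.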